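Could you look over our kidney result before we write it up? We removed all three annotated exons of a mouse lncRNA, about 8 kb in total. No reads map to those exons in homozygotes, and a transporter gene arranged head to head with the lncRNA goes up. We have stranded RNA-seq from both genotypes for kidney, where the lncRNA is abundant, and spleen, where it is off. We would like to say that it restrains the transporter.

First plot kidney coverage separately for each strand, in both genotypes, through the genes on either side. Use unique reads and magnify the low signal. Empty exons confirm the deletion, but promoters outside it may still fire after losing their termination signals. Even a small unannotated antisense RNA could then extend into your head-to-head transporter.

Mark the real wild-type starts and ends, with CpG islands as hints, and follow every transcript that keeps its start but loses its end.

Next, count reads by strand from that promoter to the first breakpoint, and from the second breakpoint to the transporter. Both alleles contain these windows, so you can test the counts between genotypes. Divide reads by window kilobases and by millions of mapped reads to judge whether the extension is abundant enough to explain the gain.

Assemble mutant reads de novo, and verify any transcript joining the junction to the transporter by strand-specific RT-PCR. Readthrough should be absent from spleen if the surviving promoter is silent there.

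If you find an extension, write that this allele raises transporter RNA counts and that normal repression remains unproven.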